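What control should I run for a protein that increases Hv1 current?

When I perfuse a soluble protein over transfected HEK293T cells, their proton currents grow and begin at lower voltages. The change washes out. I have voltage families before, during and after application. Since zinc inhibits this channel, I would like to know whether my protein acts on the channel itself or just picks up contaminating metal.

Most people would add EGTA, reapply the protein, and blame zinc if the response vanished. That inference fails because EGTA and EDTA themselves lower the activation midpoint by around 40 mV in HEK293T cells. With gating already pushed that far, a true ligand may do nothing more. A vanished response fits either explanation.

Keep your working bath free of chelator. Measure the masking separately by recording with neither additive, with protein, with 1 mM EGTA and with both, all at one pH.

Then use tests that separate the possibilities. Express H140A, whose zinc affinity is some 30 times weaker. An undiminished response there argues against simple zinc removal. Next, mutate the S3–S4 loop or exchange it with that of an unresponsive homolog, and see whether sensitivity follows the loop. Be careful with H193, since it also coordinates zinc. Finally, look for association by FRET or single-molecule colocalization, alongside an unrelated protein of comparable size.

Your reversible shift alone does not establish binding, and both mechanisms could be contributing.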